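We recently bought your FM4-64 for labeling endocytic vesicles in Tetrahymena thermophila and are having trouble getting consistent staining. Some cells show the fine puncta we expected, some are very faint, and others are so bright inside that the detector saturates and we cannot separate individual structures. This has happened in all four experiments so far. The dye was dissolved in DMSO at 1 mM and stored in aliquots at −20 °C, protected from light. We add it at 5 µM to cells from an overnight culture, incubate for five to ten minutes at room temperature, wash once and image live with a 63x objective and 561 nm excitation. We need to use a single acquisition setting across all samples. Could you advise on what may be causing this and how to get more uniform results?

The very bright cells are most likely damaged, letting dye flood their internal membranes. Your stock preparation sounds fine. Check them at lower gain and in transmitted light: swollen or immotile cells indicate damage, whereas healthy cells with bright spheres have dye-filled food vacuoles. Spheres containing smaller vesicles may be multivesicular phagosomes, which collect FM4-64 and increase with time under the coverslip, especially in polyethylene oxide. If these become common, mount a fresh slide.

To limit damage, spin at about 500 × g, use wide-bore tips, support the coverslip and image within ten minutes. Faint cells may reflect culture state or dye loss after washing, so use log-phase cells, rest them for 30 minutes in 10 mM Tris, pH 7.5, and add an equal volume of 10 µM dye in buffer. Label for exactly five minutes and keep the delay before imaging constant.

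If food vacuoles dominate, try 2 µM for two minutes. Set your acquisition on puncta in healthy cells with few or no multivesicular structures, and measure only those cells, excluding vacuoles consistently.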